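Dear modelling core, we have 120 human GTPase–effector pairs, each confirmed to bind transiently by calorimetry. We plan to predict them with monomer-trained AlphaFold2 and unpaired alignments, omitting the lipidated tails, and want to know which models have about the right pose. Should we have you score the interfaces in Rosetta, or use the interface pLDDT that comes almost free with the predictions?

The usual fear is of modelling partners that never meet, but your calorimetry disposes of that.

What matters more is that one option relies on a method's opinion of itself. Such opinions can be dependable for the best answers yet ambiguous for fair ones, where an outside test aimed at the typical failure may do better.

The typical failure here is two nicely folded chains that scarcely meet. An energy calculation probably owes its advantage to exposing that. Using interface pLDDT, you could lose effectors that are approximately in place, or admit wrong ones by lowering the bar to rescue them. It rivals energy for high-accuracy models, but for your question it is little better than pTM.

We recommend Rosetta. We would use FastRelax, holding backbone and side chains to their input coordinates without ramping, then InterfaceAnalyzer with REF15. Cross-interface energies of roughly −16 or below indicate a probably correct pose, with interface pLDDT above 84 as support. Not every lab sees this advantage, so please send some solved GTPase complexes on which to compare the scores and adjust the cutoff.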